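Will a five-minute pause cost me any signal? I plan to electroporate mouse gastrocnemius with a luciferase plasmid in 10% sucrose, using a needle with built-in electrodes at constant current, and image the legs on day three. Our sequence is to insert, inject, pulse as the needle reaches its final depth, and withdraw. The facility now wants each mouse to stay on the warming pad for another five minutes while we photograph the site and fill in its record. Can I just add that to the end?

**Best answer:** Yes. The pause that costs signal falls between injection and pulsing. Sucrose lowers conductance in mouse muscle only briefly, and at constant current, a minute's wait at that point roughly halves expression.

Your photographs come after the pulses. By then, the field has already been applied to a fresh bolus, and the tissue and leftover DNA will do the same things whether the mouse is on the pad or back in its cage. Keep your dose and settings, and add the five minutes at the end as requested.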